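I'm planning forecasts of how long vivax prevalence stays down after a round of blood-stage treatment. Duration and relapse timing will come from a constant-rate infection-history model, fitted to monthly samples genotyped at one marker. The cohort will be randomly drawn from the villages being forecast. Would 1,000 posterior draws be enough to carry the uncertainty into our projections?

Representativeness is the customary objection, and random recruitment from those villages answers it.

Look instead at how your inputs are obtained: two rates are inferred from a record in which lingering and restarting are hard to distinguish. Such rates can be wrong together, and resampling the fit passes their shared error downstream.

Because relapses can match the earlier genotype, these models tend to fragment long infections, understating both duration and time to relapse. Your draws would describe parasites that leave the blood and return too quickly, so you would probably forecast too fast a rebound.

More draws won't help. Treat the fitted duration as a probable lower bound. Simulate your cohort with slower relapse and durations up to several times longer, refit using the same priors, and keep each combination that gives estimates resembling yours. Run forecasts from all those combinations, including any beyond the upper credible limit, and report that range.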